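You might assume that DNA ends stripped of phosphate cannot take up sequencing adapters. Yet their remaining hydroxyl groups probably still join to one adapter strand. In a sample of short molecules, with vast numbers of ends, useless adapters then crowd the nanopores and yield collapses.

You might equally assume that wrecking a gene's start codon abolishes its protein. Some can still be made, probably from a later start, and a sensitive antibody finds it. Each treatment closes the usual route while apparently leaving another open.

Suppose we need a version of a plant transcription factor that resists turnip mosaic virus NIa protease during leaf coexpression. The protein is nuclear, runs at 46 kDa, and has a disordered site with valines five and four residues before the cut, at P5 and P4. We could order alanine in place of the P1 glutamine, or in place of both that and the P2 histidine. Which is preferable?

The glutamine corresponds to the phosphate or the start codon: removing it shuts only the obvious route. If cutting persists, the mutant may behave like wild type, and we would wrongly declare cleavage unimportant.

What is known of NIa, admittedly from one substrate, is that the single change can leave a site cleavable. The enzyme probably slips one residue upstream, taking the P5 valine as its P4 anchor and our alanine as its preferred small residue after the cut. Unlike those earlier treatments, ours may actually build the detour.

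Order the double mutant, after checking its sequence with the cut shifted one or two residues each way. Tag both ends, compare active with inactive protease, and require that no fragments appear.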